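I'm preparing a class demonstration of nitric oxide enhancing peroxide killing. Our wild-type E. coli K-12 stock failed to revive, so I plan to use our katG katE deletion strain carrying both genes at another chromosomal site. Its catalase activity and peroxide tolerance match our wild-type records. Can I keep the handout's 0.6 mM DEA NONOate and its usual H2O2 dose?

Yes, use the handout as written. The donor needs lowering when cells lack catalase, because a high dose then loses its main benefit and its protective effect can hide the remaining sensitization. Your strain has both genes restored and normal activity, so 0.6 mM still has catalase to inhibit and should sensitize as usual. Have students plate untreated cells, each single treatment and the combination. Combined survival below the product of the two single-treatment surviving fractions demonstrates the effect.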